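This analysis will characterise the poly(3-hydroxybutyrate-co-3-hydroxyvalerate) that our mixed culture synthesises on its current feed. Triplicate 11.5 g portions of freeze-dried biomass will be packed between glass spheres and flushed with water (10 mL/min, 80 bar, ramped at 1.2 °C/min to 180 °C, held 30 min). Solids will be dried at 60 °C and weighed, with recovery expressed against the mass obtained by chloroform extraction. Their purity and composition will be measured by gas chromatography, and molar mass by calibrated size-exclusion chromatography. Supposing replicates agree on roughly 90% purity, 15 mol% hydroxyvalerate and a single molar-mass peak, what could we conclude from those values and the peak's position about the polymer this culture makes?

Let's put the polymer inside the cells on one side of the board and the polymer we measure on the other. Between them lie a ramp of over two hours, including 25 minutes above 150 °C, and another 30 minutes in liquid water at 180 °C. The polyester is then molten, and its ester bonds are open to hydrolysis.

How much cleavage would matter? A chain of, say, 500 kDa has roughly 5,500 units, so breaking just one bond per thousand cuts its number-average mass about sixfold. Damage on that scale or greater is likely here.

Would our checks reveal it? The fragments mostly remain insoluble, so recovery against chloroform extraction can look good. Gas chromatography measures monomers regardless of chain length. Random scission usually leaves a single peak, and replicates suffer alike. Our size-exclusion standards never see the hot water, so calibration cancels none of this. Composition is sturdier, since shifting it requires substantial selective loss of material.

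We can therefore conclude that the recovered solid is about 90% polymer, which describes the purification, and that the culture's polymer probably averages near 15 mol% hydroxyvalerate. The peak's position describes degraded chains and probably understates the native molar mass severalfold or more, while its being single doesn't establish one original population. To learn what the culture makes, we should run size-exclusion chromatography on a mild chloroform extract of the same freeze-dried biomass, and confirm composition by gas chromatography of untreated biomass.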